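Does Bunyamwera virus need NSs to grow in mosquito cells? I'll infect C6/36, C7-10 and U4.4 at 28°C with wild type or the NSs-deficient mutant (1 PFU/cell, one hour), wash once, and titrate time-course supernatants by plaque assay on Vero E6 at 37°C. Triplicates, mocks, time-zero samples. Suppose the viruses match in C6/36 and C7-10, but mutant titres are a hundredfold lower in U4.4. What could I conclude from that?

Your readout depends on both viruses forming plaques comparably, so I would first ask whether the assay penalises the mutant. NSs counters interferon in mammalian cells, but Vero E6 cells don't produce type I interferon. Any remaining plaquing disadvantage should also affect the C6/36 and C7-10 samples, so it cannot plausibly explain a hundredfold gap confined to U4.4. Those matching curves likewise argue against a weak mutant stock or a general defect at 28°C.

A single wash will leave some inoculum, but your time-zero samples measure that. Provided titres rise well above it, carryover cannot explain the matching curves. If the mutant stays at that level in U4.4, the hundredfold difference may understate its defect.

You could conclude that the requirement for NSs depends on the cell line: it is dispensable for productive growth in C6/36 and C7-10, but needed for efficient growth in U4.4 under these conditions. Because U4.4 has functional antiviral RNA interference and the other two lines are impaired in it, counteracting that defence is a reasonable hypothesis. The lines differ in other ways, however, so these titres do not establish that mechanism, identify the affected step, or show a requirement in whole mosquitoes.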